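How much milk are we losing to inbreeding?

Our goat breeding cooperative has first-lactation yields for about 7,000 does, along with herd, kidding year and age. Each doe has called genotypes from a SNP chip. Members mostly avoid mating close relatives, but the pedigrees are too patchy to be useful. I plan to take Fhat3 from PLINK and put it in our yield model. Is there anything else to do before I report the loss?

Best answer: A doe's chip calls become homozygous in two ways. She may inherit one ancestral segment from both parents, making even its untyped rare variants homozygous, or her common alleles may match by chance. Depression appears to come mostly from rare recessives, so chance matches act as measurement error. Fhat3 counts both kinds and can understate your loss.

Use F_ROH instead. Call runs of homozygosity (ROH) with `--homozyg --homozyg-kb 1500` on unpruned, unimputed autosomal genotypes. Divide each doe's summed run length by the goat autosomal length, and enter that fraction in your model, allowing for herd, year, age and relatedness. The slope times 0.01 is the yield change per percentage point of inbreeding.

Expect the Fhat3 slope to be about var(F_ROH)/var(Fhat3) of this one. The shortfall is greatest in outbred herds, and recording more does won't cure it.

The calling settings come from human arrays with at least 250,000 markers, so revalidate them for goats and your chip. Published findings are mixed, so also fit both coefficients together. If rare variants are responsible, F_ROH should retain most of the effect.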